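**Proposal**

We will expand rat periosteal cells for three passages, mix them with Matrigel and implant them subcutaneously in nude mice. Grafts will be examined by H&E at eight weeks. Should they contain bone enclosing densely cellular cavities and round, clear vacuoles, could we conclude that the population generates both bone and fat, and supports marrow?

**Review**

Two of these claims depend on simple shapes, which unrelated material can reproduce. Microbiologists meet this when virus-exposed bacteria form clumps that are scored as biofilm despite having no biofilm matrix. Here, vacuoles that are probably unresorbed gel can imitate fat, and infiltrating inflammatory cells can imitate marrow, so you risk overstating the cells' potential.

Please add perilipin staining and frozen-section Oil Red O, with identically processed fat as a control. Claim adipocytes only for positive rims supported by lipid staining, and confirm donor origin before crediting your cells. Without stains, write "clear vacuolar spaces of undetermined identity". For the cavities, demonstrate blood precursors, megakaryocytes and sinusoids, and then use the term "marrow-like".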